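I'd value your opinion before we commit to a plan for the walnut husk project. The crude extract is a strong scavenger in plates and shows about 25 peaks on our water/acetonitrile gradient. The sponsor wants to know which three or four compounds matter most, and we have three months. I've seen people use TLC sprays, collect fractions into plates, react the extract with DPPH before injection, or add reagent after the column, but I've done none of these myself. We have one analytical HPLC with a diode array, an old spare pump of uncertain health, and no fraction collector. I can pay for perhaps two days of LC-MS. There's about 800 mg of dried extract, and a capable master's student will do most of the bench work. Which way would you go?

I'd react the extract with DPPH before injection, then confirm the best candidates by collecting them by hand. Peaks that shrink are your likely scavengers, and it uses your existing gradient with no extra equipment.

1. Spend weeks 1 to 3 finding conditions. Mix extract at about 2 mg/mL in methanol with equal volumes of fresh DPPH at 0.25, 0.5, 1, 2.5 and 5 mM. Leave for 30 minutes in the dark, filter and inject, using extract plus methanol as the control. Monitor 254, 280, 320 and 517 nm, and add a high acetonitrile wash to clear the DPPH. Judge the dose by the extract peaks, since a water-rich gradient can itself shrink or erase the DPPH peak.
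2. In weeks 4 and 5, run triplicates at doses giving partial depletion, since excess DPPH hides differences. Shortlist about six peaks using both percentage and absolute area lost.
3. Around week 6, use one LC-MS day to identify them, with formic acid as the modifier, and order standards immediately.
4. In weeks 7 to 10, collect those peaks and the stretches between them at the detector outlet over five to ten injections. Dry and test them in your plate assay, alongside the crude extract and a recombined pool to reveal losses.
5. Finally, confirm identities on the second LC-MS day. Estimate each compound's contribution from its concentration multiplied by its standard's potency, which gives the sponsor a defensible ranking.

This should take under 100 mg of extract. Make solutions daily, because hydrojuglone and related walnut compounds oxidise readily. Also warn the sponsor that tannins can carry considerable activity as a broad hump, so four compounds may explain only part of the total.

If depletion is ambiguous, fall back on collecting the whole run into a deep-well plate every 30 seconds and assaying that. TLC spraying is a cheap check for activity the column misses, but won't resolve 25 components. Post-column addition is better for screening many extracts, but needs a steady pump, and I wouldn't stake three months on yours.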